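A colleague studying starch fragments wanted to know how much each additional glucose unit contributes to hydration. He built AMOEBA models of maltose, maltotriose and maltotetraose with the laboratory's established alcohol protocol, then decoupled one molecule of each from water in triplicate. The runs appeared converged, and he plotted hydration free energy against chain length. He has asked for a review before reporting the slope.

Rerun the series with the oxygen quadrupoles at their full gas-phase values. Alcohol protocols normally reduce those on hydroxyls to 0.7 or 0.6, which weakens each group's hydrogen bonds. At 0.7, the cost is around 1 kcal/mol per hydroxyl. Every added residue brings three more, so the slope shifts by roughly 3 kcal/mol per residue while the plot can remain convincingly straight.

Find the applied factor by comparing the final parameters with the unscaled ones, and divide it out of every affected quadrupole component. Introduce no hydrogen scaling. For each triplicate, take the free energy of removing electrostatics in vacuum and subtract those of removing electrostatics and van der Waals interactions in water. Then refit the line.

Include β-glucose as a control, expecting roughly −26 kcal/mol. Its experimental benchmark is uncertain, so confirm that it also makes about 11 hydrogen bonds with water. Check the α1→4 torsions against NMR estimates, because full quadrupoles leave them displaced. Finally, restrict the conclusions to dilute solution, as this change worsens diffusion in syrups.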